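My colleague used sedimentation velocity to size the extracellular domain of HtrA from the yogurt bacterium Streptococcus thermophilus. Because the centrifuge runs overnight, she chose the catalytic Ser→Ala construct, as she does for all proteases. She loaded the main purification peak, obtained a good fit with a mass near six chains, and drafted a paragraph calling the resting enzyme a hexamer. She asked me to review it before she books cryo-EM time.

Repeat the centrifugation with the wild-type ectodomain, and let that result decide the paragraph. The fit may be entirely correct for what was in the cell. However, the Ser→Ala change can make an otherwise monomeric HtrA purify predominantly as a hexamer, and no instrument can correct for that choice of sample. It is not known whether this is common among homologs, so she should test hers as follows.

First, she should put the serine back into the same construct and take both proteins through native nickel and size-exclusion purification. Late and minor peaks should be saved too.

Second, she should find out whether an overnight run really harms the enzyme, since weakly active HtrAs can tolerate long measurements. SDS-PAGE before and after the spin will show whether it stays whole. Incubating 10 µM enzyme with 10 µM β-casein at 37°C, in a separate tube, will show whether it works.

Third, she should compare the proteins at equal concentrations, beginning around 10, 50 and 200 µM with suitable optics, and between pH 6 and 9. This checks for concentration-dependent association and acid dissociation. Each fitted mass divided by the sequence mass gives a subunit count. Isolated fractions should be rerun later, because slow exchange can preserve proportions set during preparation.

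Finally, she should report the state of the undegraded, active, substrate-free wild type. A monomer would be credible, as a trimer is no safe default for Gram-positive ectodomains. Without intact wild type, the conclusion stays provisional.

A hexamer confined to the variant should be called mutant-associated. Peptide mass spectrometry, refolding and substrate add-back can explore it, though ligand removal leaves the substitution in place and cannot replace the control. Cryo-EM could then reveal its architecture, which might matter on the membrane or with substrate. It would overlook most monomers of this size, so it cannot say which form prevails.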